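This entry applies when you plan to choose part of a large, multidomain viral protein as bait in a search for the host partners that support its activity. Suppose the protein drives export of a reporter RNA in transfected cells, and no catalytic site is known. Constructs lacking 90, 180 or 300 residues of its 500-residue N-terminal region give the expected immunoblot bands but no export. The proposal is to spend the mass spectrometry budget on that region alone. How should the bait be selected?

Establish whether the rest of the protein works alone before committing to the bait. The three failures may reflect one shared defect, so they cannot show that the N-terminal region is needed. If the remainder supports export, an N-terminal bait could miss the partners you want.

Return of partial function with a longer deletion is known from a single herpesvirus construct in cultured cells. Its cause and frequency are unknown. Do not expect it here, but check, because cloning costs far less than a misdirected screen.

1. Delete all 500 residues, and consider a second construct with a nearby boundary. This tests the remainder without any leftover piece of the region.
2. Assay two independent clones beside wild type, empty vector and one inactive shorter truncation. These controls show full activity, background and the original failure under the same conditions.
3. Immunoblot the same samples. If the new protein is absent, its inactivity tells you nothing, so move the boundary and repeat.
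4. Calculate activity as 100 × (construct − empty vector) / (wild type − empty vector). Include mislocalized constructs, since they can still work.
5. If the protein is present but inactive, try a second endpoint, such as measuring cytoplasmic RNA directly, and test folding or binding to a known partner. A band of the right size does not establish that a protein is folded.
6. Choose the bait from the outcome. If the remainder reproducibly exceeds background, record the region as dispensable in this assay, give the percentage, and use the remainder as bait beside the full-length protein. Trimming from both ends can narrow it further. If the remainder accumulates, appears folded and fails at both endpoints, the results support a requirement, and the N-terminal bait is justified.

If neither outcome is reached, leave the requirement open and screen with the full-length protein.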